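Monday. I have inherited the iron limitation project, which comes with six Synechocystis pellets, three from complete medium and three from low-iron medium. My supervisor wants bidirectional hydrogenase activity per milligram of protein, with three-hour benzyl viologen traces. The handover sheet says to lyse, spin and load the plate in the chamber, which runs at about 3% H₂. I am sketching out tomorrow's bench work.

Two steps belong between spinning and loading: desalting, then glutathione. Straight supernatant could fizzle out in around thirty minutes despite the chamber, and I might miss half the peak activity before iron even enters the picture.

Today I will make 50 mM phosphate, pH 6.8, with 10% glycerol and get it anoxic. Each 5 mL desalting column needs a 25 mL wash, takes 0.5 mL of sample and yields about 2.5 mL. I will measure protein afterward, then dilute to 0.5 mg/mL with reduced glutathione at 2.5 mM. I must dissolve that tomorrow, as an oxidized stock would work against me.

Each well gets 20 µL of extract and 200 µL of H₂-equilibrated mix, ending at 1 mM viologen and 30°C. I will extend the 545 nm run to 200 minutes and take early, steepest and 120–150 minute slopes, since a lag could masquerade as an iron effect.

Gains vary between preparations, so one lysate also goes in raw and merely desalted. Glutathione alone and hydrogenase-free extract will be my negative controls.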